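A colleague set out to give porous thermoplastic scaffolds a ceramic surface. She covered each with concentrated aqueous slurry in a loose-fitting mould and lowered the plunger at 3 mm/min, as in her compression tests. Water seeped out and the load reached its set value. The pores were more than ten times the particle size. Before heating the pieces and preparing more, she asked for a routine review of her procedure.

Raise the plunger speed to 100–200 mm/min and maintain it right up to the same force, kept below scaffold yield. At 3 mm/min, expect a sparse coating. A long stroke probably squeezes water from the slurry until it can no longer flow inward, so seepage, generous pores and a correct final load do not prove filling. That explanation is unconfirmed, and the speed range comes from one system. Check yours by changing only speed, weighing the heated, washed and dried pieces, and choosing a setting beyond which uptake stops rising.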